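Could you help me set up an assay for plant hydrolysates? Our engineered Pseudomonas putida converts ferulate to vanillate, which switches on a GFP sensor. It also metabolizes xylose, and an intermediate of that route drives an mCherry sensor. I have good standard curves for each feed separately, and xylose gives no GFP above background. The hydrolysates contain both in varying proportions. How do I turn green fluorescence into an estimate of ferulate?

First find out whether xylose changes the response to ferulate. A substrate that gives no signal alone can still alter uptake, enzyme levels or physiology. If it amplifies GFP, your present curve will overestimate ferulate.

1. Choose doses that neither saturate the sensors nor impair growth.
2. Prepare replicate cultures with no feed, ferulate, xylose and the pair. The pair is the essential condition you are missing. Read both colors by flow cytometry.
3. Using mean GFP, compute E = (F_pair − F_xylose)/(F_ferulate − F_none). Independence gives 1 within replicate variation, and amplification gives more.
4. Cover your samples' xylose range and dilute below it, since even a little may matter.
5. If E departs from 1, retest with only the GFP sensor. Then delete a suspected linking enzyme, repeat the four feeds and recalibrate both reporters. Alternatively, match the xylose in your standards to each sample.
6. Verify some ferulate estimates by HPLC.

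The evidence for such amplification is narrow, resting on quinate and benzoate in Corynebacterium glutamicum. Your pair could show enhancement, suppression or nothing.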